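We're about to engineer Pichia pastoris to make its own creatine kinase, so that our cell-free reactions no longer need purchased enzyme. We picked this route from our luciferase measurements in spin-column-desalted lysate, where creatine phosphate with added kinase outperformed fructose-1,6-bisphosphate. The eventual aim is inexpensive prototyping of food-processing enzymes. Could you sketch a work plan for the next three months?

Begin by making lysate from your present strain without the spin column and comparing the fuels again, because you may not need a new strain. Fructose-1,6-bisphosphate (FBP) generates ATP using glycolytic enzymes Pichia already has. Desalting probably deprives them of small molecules, tilting the contest towards the self-contained kinase reaction. With those molecules retained, FBP may deliver about twice as much protein as creatine phosphate. That estimate is tentative, but testing it is cheaper than strain construction.

**In week one, settle the ranking.** Mix washed cells, at 1 mL per gram, with 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Keep them cold and try two 15-second pulses with 0.5 mm zirconia beads. Remove debris with five minutes at 1,500 g, then ten at 8,000 g. Desalt part and leave the rest alone. Run both fuels in each, at 20 mM and 35% lysate, with luciferase throughout and controls lacking template.

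**In week two, check additives.** Use crude lysate for a triplicate, eight-condition factorial with 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate each present or absent. Discard unhelpful ones, watching for inhibition by NAD. Simply dosing your old lysate with these is unlikely to reproduce crude performance.

**In weeks three and four, optimise.** FBP's best level shifts with magnesium, buffer and nucleotides, so explore them all, plus potassium, by central composite design. Model squared effects and pairwise interactions. Start near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Spend equal effort on creatine phosphate.

**In month two, decide.** After checking lack of fit and predicted R², confirm with new lysate batches. If crude FBP reactions keep pace or lead, move directly to prototyping. Otherwise, or if your assays demand desalted lysate, continue with the kinase project.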